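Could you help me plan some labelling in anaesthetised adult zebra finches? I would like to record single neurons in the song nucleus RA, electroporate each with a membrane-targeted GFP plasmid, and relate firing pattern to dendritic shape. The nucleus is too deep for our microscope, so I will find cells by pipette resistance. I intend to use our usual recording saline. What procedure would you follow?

The change that matters most is to replace the saline with potassium gluconate internal solution. In blind plasmid electroporation of anaesthetised mouse cortex, saline and ACSF pipettes detect neurons but fail to label them, and internal solution gives labelled cells. Extracellular solutions do work in tadpoles, so the failure is not universal. For finches, treat saline as unproven, however good its recordings are.

1. Prepare 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, at pH 7.3 and 290 mOsm. Keep every ingredient, because it is unsettled whether the benefit comes from the ions, conductivity, buffering or nucleotides.

2. Add plasmid at 0.1–0.2 µg/µl and Alexa-594 at 250 µg/ml, then filter at 0.2 µm.

3. Enter the brain with a 3–6 MΩ pipette at about 150 mbar. At the target depth, search at about 15 mbar and 2 µm/s.

4. Stop when resistance rises by 8–10%. Release the pressure, apply no suction, and record for 1–2 minutes.

5. If the contact is silent, inject 2 or 5 ms current pulses, increasing from 10 to 200 nA until spikes appear. This picks up quiet neurons you would otherwise pass over.

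6. Deliver negative pulses of 0.5–2 ms at 50 Hz for 0.3–2 s, with the voltage set to give about 1–1.5 µA.

7. Keep sites about 200 µm apart and log their coordinates, so you can match cells to recordings. Perfuse after 4–7 days.

These settings are starting values from mice, where, on limited experience, they label about half of confirmed neurons. If your sections come up empty, check the plasmid, tip clogging and delivered current.

You need not spend birds testing saline first. Make the complete internal solution and use it at every site, beginning with your first finch.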